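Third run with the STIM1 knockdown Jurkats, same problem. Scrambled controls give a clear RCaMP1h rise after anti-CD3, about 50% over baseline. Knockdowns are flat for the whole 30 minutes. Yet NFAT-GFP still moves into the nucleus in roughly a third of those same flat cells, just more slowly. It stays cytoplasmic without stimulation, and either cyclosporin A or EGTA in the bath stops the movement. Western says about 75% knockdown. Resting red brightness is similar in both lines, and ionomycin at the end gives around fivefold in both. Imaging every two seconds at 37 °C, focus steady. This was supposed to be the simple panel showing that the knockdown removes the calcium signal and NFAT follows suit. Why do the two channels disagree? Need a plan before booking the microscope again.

The likeliest explanation is that the knockdowns retain a small, sustained calcium rise that RCaMP1h misses. Its Kd is about 1.3 µM, whereas a few hundred nanomolar can drive NFAT over time. Even your controls use only about an eighth of the ionomycin response, which is too large to test sensitivity to small rises. The remaining 25% of STIM1, perhaps helped by STIM2, could supply that influx, and the EGTA and cyclosporin results support dependence on calcium entry and calcineurin.

The other plausible contributor is local calcium near Orai1, which can activate NFAT with little change in the whole-cell average.

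I would proceed in this order:

1. Reanalyse the existing movies. Average the background-subtracted knockdown traces separately for cells that do and do not translocate. A small plateau in the first group would support residual entry, although flat traces would not exclude it.

2. Book the next session with a more sensitive indicator, imaged alongside RCaMP1h in both lines. If only the new indicator responds, calcium still rises and RCaMP1h misses it. Load 1 to 2 µM Fura-2 AM for 30 minutes at room temperature, then wash and rest for 20 minutes. Check GFP bleed-through in unloaded cells. Without UV excitation, use Cal-520 or the higher-affinity CFP/YFP sensor YC-Nano50 in parallel cells lacking NFAT-GFP, since both overlap with GFP. Sensitive indicators can saturate, so check for headroom at rest with ionomycin, and do not take similar peaks to mean equal calcium. One frame every five to ten seconds is enough.

3. Measure residual entry directly. Give 1 µM thapsigargin in calcium-free buffer for ten minutes, then restore 2 mM calcium. Expect similar store release in both lines and reduced entry in the knockdowns.

4. Repeat anti-CD3 with a CRAC blocker, such as 1 to 3 µM BTP2 preincubated for at least 30 minutes. Losing both the plateau and translocation supports residual CRAC activity. If Fura-2 is flat without the blocker but NFAT is still blocker-sensitive, local signalling becomes more likely.

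If the plateau appears, present the panel as reduced calcium entry with delayed, less frequent NFAT translocation, plotting percent nuclear over time. For a true negative, include the blocker condition or make a STIM1 knockout, removing STIM2 too if a response persists.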